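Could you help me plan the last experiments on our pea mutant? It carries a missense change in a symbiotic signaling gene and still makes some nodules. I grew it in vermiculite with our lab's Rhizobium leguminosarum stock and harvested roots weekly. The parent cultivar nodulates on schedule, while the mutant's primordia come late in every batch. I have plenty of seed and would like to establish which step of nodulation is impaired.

Spend that seed on a second strain. A mediocre partner can make a weak allele seem to fail early while the parent keeps normal time, and further batches would only repeat the effect.

1. Rank several pea strains, including yours, by the parent's shoot dry weight under low nitrogen.
2. Inoculate both genotypes in parallel with your stock and the best alternative, at equal density. This comparison matters most.
3. Score curling and infection threads around day 3 with marked bacteria.
4. Count primordia, white nodules and pink nodules around days 4, 10 and 18, shifting dates to suit the parent.
5. Measure acetylene reduction per milligram of nodule per hour and the pink fraction at three weeks. Section pink nodules from the better strain at four weeks, and weigh dried shoots at eight.

Test whether the gap between mutant and parent changes with strain. Attribute shared defects to the allele under your conditions, and call the others strain-dependent. The evidence for this effect is narrow and comes from Medicago, so your comparison will show whether it matters in your pea line.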